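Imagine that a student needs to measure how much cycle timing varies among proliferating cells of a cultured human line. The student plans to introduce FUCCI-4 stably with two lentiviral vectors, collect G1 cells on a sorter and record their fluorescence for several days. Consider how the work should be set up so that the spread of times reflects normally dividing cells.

**1. What should be deleted before packaging, and why?**

Delete H1-Maroon1. It may slow proliferation in stable U2OS lines, and removing it is a cheap default elsewhere too. Use EcoRI to cut the mTurquoise2-SLBP plasmid, then gel-purify the backbone, religate and sequence the join. Count the resulting line beside its parent for three to four days, and reexamine viral dose, selection and the other reporters if it is slower.

**2. How can cells be staged and tracked afterwards?**

Use Cdt1, SLBP and Geminin, which tell G1, S, G2 and M apart in U2OS and MCF7. Segment nuclei on the merged channels, and check tracks at divisions because nuclei are missed during cytokinesis.

**3. Should the cells brightest for both Cdt1 and SLBP count as G1?**

They should not. In U2OS and MCF7 they carry quiescence or senescence markers, and in U2OS they cycle markedly late, which would inflate the spread. Whatever the line, the student should exclude them and sort for low Geminin, low Cdt1 and moderate SLBP at least 48 hours after splitting.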